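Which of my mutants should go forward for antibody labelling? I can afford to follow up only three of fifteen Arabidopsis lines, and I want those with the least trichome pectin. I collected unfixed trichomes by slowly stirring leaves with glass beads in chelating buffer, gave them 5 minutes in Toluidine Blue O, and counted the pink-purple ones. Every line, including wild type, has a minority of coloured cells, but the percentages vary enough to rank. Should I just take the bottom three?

Restain before choosing, because your ranking may mostly reflect damage during collection. Slowly stirred trichomes generally remain faint at 5 minutes yet turn pink-purple by an hour, probably because undamaged cells admit dye slowly. Five minutes suits vortexed material.

Add 20 µL of 0.02% dye to 20 µL of fresh, rinsed suspension and keep the closed tube dark at room temperature for 60 minutes. Check on wild type and a few contrasting lines that 120 minutes adds no more stained cells. Then rank by pink-purple trichomes over all trichomes, pale ones included.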